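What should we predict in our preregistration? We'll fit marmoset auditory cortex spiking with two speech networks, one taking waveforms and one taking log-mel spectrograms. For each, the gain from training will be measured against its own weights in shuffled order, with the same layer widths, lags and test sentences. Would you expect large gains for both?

A reviewer's first objection might be unequal numbers of regressors, but each network and its control have identical widths.

What they also share is a set of values produced by training. A control that inherits a treatment's products, stripped of the organization that made them useful, may be handicapped in a way that an untreated control isn't.

Those products are your typically enlarged weights. Out of order, they probably saturate units, and sound information that would survive an untrained network can be lost. Both gains could thus look large, even if training adds little to one model.

Preregister default initialization as the control, specifying several seeds, identical fixed preprocessing, and no trained weights or normalization statistics. Require its early layers to roughly match a regression on that network's own input, with the same lags. Also report a strong spectrogram baseline, chosen on validation data from candidates including a cochleagram and log-mel. The untrained waveform network may legitimately fall below that baseline.

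With gain defined as trained minus re-initialized, predict a much smaller one for the log-mel network than for the waveform network, where training probably also gets credit for learning something like a spectrogram.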